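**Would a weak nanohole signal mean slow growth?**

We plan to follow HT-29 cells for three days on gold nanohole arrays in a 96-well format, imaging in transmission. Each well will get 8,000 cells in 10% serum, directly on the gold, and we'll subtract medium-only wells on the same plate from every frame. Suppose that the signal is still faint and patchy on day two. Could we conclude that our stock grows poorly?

**Best answer**

Most people would blame temperature drift, but subtracting the neighbouring blanks takes care of drift shared across the plate.

I'd be more concerned that you are judging a whole population with a detector that reaches only a fraction of a micrometre from its surface. Such a detector reports how much material is pressed against it. A healthy cell that stays rounded contributes little, and a scattering of such cells leaves most of the surface reporting liquid.

Your cells have only adsorbed serum proteins to grip, and you are starting with few of them. Both could lower the signal, so you might discard a perfectly good stock. You couldn't conclude poor growth without an independent cell count.

With Caco-2 on gold nanocups, a thin film of positively charged polyethyleneimine (PEI) can give better attachment and more signal than bare gold, poly-L-lysine or collagen IV. There, 20,000 cells per well give a stable signal where 10,000 give a sparse one. Results differ between labs, and for HT-29 this is only a suspicion.

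To check, treat some wells and their blanks with 50 µL of 100 µg/mL PEI for two hours at 37°C. Wash twice with sterile water, because free PEI is toxic, and take the baseline in warm medium. Seed coated and bare wells at both 8,000 and 20,000 cells. If contact is the limit, coating should raise the signal at the same seeding density.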